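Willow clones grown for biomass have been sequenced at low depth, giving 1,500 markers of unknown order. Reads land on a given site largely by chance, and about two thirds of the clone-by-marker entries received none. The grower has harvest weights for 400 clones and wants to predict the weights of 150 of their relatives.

Choose the imputer by how well it predicts withheld harvest weights, for the following reason. Prediction uses relationships, Gᵢⱼ ∝ Σₖzᵢₖzⱼₖ, where z is centered dosage. Mean filling zeroes every gap. With independent call probability 1/3, only (1/3)² = 1/9 of each pair's terms survive. Sparser data therefore leave more to restore, while making each call harder to guess. Faint signals may accumulate in this sum even when median per-marker recovery R² is near zero. Hence, fit GBLUP to forest-imputed and mean-filled genotypes on identical, repeated folds, and keep the better predictor.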